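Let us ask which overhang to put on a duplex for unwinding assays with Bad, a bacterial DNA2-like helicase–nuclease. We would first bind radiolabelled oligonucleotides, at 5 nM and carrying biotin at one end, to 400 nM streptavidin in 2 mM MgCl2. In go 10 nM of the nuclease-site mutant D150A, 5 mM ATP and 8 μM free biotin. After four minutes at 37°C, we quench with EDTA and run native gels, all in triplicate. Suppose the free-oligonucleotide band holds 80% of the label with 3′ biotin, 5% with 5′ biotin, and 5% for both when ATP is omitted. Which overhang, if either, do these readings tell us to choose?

A motor moving along single-stranded DNA dislodges streptavidin from the end it travels towards. Here, release from the 3′ end rises from 5% to 80% with ATP, while release from the 5′ end stays at background, which points to travel from 5′ to 3′. The trap is adequate, since 8 μM biotin is a fivefold excess over the 1.6 μM sites on 400 nM tetramer.

The alternative I would consider is that D150A retains enough nuclease activity to cut the label away from the biotinylated end, removing the gel shift without any displacement. Magnesium is present, but the matching 5% backgrounds without ATP exclude appreciable ATP-independent cutting. ATP-stimulated cleavage is not strictly excluded, but it would require an active-site mutant, at only twofold excess over DNA, to cut about three quarters of one substrate in four minutes while sparing the other. The products would also have to be long enough to pass for intact free oligonucleotide. That combination is much less likely than ordinary displacement, and a trace of cutting would not alter so large an asymmetry. Running leftover reaction on a denaturing gel would show any cleavage, but your choice need not wait for it.

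Choose a 5′ single-stranded overhang. Bad should load on that tail and move 5′ to 3′ into the duplex, displacing the complementary strand, whereas on a 3′ tail it would move away from the junction. A tail of roughly 20 to 30 thymidines is a reasonable starting point. Keep using D150A so that the products survive, and expect a matched 3′-tailed duplex to be unwound poorly.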